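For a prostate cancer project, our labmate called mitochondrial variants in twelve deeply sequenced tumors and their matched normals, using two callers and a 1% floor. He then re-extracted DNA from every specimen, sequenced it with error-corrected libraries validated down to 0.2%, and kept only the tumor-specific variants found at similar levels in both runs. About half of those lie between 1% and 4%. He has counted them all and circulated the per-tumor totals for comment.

Trimming these totals to calls above 5% would delete real mutations. That precaution belongs to conventional bulk calls, where systematic errors at 1–5%, often betrayed by too many T>G substitutions, can survive deep sequencing and the standard filters. Here, every retained variant reappeared in a fresh extraction read with error correction, well within that assay's validated range. This is the independent confirmation that low calls need. He should keep his totals and report them as confirmed mutations above 1%, describing both sequencing runs.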